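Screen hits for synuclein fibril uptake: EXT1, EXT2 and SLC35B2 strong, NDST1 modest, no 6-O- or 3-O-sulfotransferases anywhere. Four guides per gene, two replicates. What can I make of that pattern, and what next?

You have good evidence that uptake depends on sulfated heparan sulfate, as expected for synuclein fibrils. EXT1 and EXT2 build the chain, and SLC35B2 supplies the sulfate donor to the Golgi. The modest NDST1 hit suggests that N-sulfation contributes, with NDST2 probably covering part of the loss.

The missing hits don't show that 6-O or 3-O sulfation is irrelevant. There are three 6-O and seven 3-O sulfotransferases, so single knockouts can be masked, and four guides in two replicates can easily miss modest effects. The fibrils may well respond mainly to overall charge, but this screen can't distinguish that from redundancy.

Start with the data you have. Check which isoforms your cells express, whether their guides were well represented, and whether individual guides trend together. Look also at HS2ST1 and GLCE, which have no paralogues to cover for them, and at EXTL3, XYLT2, B4GALT7 and B3GAT3 as a gauge of the screen's sensitivity.

Then validate EXT1, SLC35B2 and NDST1 with two guides each and a rescue, measuring surface HS with 10E4 on cells lifted with EDTA. That antibody needs N-sulfation, so lost staining need not mean lost chains. Compare binding at 4°C with uptake at 37°C for one to four hours, using a nonsaturating dose from one batch of consistently sonicated fibrils. Remove surface fibrils with trypsin or use a pH-sensitive label, since your screen may partly have scored sticking. Transferrin controls for general endocytosis.

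For the sulfate question, the quickest experiment is competition with heparin and its N-, 2-O- and 6-O-desulfated versions at about 0.1 to 100 µg/mL. Follow with combined knockouts of the expressed HS6ST genes and of NDST1 with NDST2, confirmed by disaccharide analysis. Those heparins won't settle 3-O sulfation, so knock out the expressed HS3STs together, or overexpress one if expression is negligible. Cells may retain 3-O-sulfate even without detectable HS3ST transcripts or antithrombin binding, which reports only certain motifs. If uptake is unchanged, limit your claim to the deleted enzymes' products, and check what remains by LC-MS/MS that includes 3-O-sulfated tetrasaccharides. Finally, repeat the key result in neurons, ideally with a seeding readout, because their HS may differ.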